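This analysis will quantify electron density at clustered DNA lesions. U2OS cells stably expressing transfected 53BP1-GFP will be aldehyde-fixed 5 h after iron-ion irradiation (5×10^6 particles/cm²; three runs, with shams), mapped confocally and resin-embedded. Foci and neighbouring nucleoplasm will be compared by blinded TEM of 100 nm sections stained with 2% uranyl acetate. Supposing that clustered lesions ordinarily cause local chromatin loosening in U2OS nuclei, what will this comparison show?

Uranyl ions bind nucleic acid phosphates and, to a lesser extent, proteins, so the darkness of a section reflects how much stainable material lies in the beam's path. Loosened chromatin spreads that material over a larger volume and scatters fewer electrons. A 100 nm section is much thinner than a focus, which is roughly a micrometre across, so little overlying nucleoplasm will dilute the contrast.

If clustered lesions loosen chromatin, the foci will therefore appear as paler regions, with lower electron density than neighbouring nucleoplasm. The fluence equals 0.05 ions per µm², giving roughly ten traversals through a nucleus of 200 µm² and leaving ample unhit area for comparison. Clustered damage is repaired slowly, so many foci will persist at 5 h.

Accumulated 53BP1-GFP could conceivably displace chromatin and create pale areas itself. For that to mislead us, the areas would have to be absent at normal protein levels. Here, however, loosening is taken to occur ordinarily, and endogenous 53BP1 also gathers heavily at these sites. Extra protein might alter the size of a patch somewhat, but any displacement would push in the same direction, leaving the expected result unchanged.

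Density will be expressed as a ratio of focus to neighbouring nucleoplasm within each section, cancelling most variation in thickness and staining, and summarised by nucleus and run. We expect ratios below one in all three runs, with no comparable track-associated patches in the shams.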